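A soil scientist would naturally assume that rinsing separation salt from a mineral fraction only makes it cleaner. I read that it also removes organic carbon, probably because particles disperse and organic matter dissolves, so that pool reads low.

Retinas suffer something similar. Dissection trims away the edge, where cells are sparse, so even perfect counting gives too low a total and too high a density. In both cases, preparation takes a particular part of the specimen.

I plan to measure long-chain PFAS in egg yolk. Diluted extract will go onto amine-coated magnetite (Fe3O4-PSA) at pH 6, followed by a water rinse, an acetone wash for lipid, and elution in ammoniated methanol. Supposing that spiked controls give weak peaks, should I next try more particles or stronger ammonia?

I too would be measuring only what survives preparation, which falls short whenever the target leaves with the waste. My acetone corresponds to the soil rinse and the trimmed rim. Weak peaks could send me adjusting an elution that has little left to release.

With milk extracts, plain acetone elutes these PFAS from Fe3O4-PSA in 30 seconds, so I can't expect the retention of an anion-exchange cartridge. For yolk that's a suspicion. I'll first measure every fraction from spiked and unspiked controls, adding labelled standards after elution so that they can't mask losses. If the spike is in the acetone, I'll freeze out lipid before loading and submit the 2 mL acetone eluate in fluoropolymer-free vials.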